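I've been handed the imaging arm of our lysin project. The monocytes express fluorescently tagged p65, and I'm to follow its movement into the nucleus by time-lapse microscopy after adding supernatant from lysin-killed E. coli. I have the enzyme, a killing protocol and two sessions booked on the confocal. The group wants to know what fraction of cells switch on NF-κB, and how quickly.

I'm tempted to filter at 0.22 µm for sterility and cleaner images, but the specks I'd remove might be lysin-bound aggregates carrying the stimulus. I could lose the whole response. So I'll score translocation with unfiltered, resuspended supernatant. Beforehand, I'll plate 100 µL with the lysin neutralized, leave it at least overnight at 37°C, and strengthen the killing if any colony appears. A neighboring chamber will get filtrate from the same tube, solely for comparison. With evidence from just one enzyme and an unproven mechanism, I need that check myself.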